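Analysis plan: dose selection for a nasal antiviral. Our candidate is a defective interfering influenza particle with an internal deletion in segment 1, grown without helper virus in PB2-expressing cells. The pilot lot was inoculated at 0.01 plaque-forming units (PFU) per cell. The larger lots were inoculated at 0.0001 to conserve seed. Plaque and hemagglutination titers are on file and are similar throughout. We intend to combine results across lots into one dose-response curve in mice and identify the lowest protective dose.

Lots will be qualified by interference before doses are assigned, because equal PFU may not mean equal amounts of active agent. The producer cells supply PB2, so particles lacking the deleted segment can still grow, form plaques and agglutinate red cells. At very low multiplicity they probably multiply with little co-infection to restore the segment. A lot with normal titers could be over tenfold weaker, distorting the curve.

1. We will prepare comparison lots at 0.1, 0.01, 0.001 and 0.0001 PFU per cell, harvesting each at its own plaque titer peak, since activity then decays.
2. For new and existing lots, we will quantify defective interfering (DI) RNA in released particles by RT-qPCR with a junction-spanning primer, alongside segments 5 and 8.
3. We will calculate DI copies / [(segment 5 copies + segment 8 copies) / 2]. A falling ratio with agreeing references will suggest segment loss. Measurements will be replicated because qPCR and plaque assays can vary by 40–50%.
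4. All segments will be checked for new deletions by RT-PCR. A clean gel will not establish that every particle carries the DI segment.
5. Interference will be measured in non-complementing cells, including a challenge multiplicity of 0.01, since a heavy challenge can conceal differences. We will count plaques on non-complementing cells, because hemagglutination includes defective progeny.
6. We will select on interference, supported by DI RNA and plaque titer together. Abundant RNA alone is insufficient, as high-multiplicity lots can also be weaker.

The mouse curve will use qualified material only, and qualification will be repeated after any change of seed or scale. Evidence for this effect is narrow and segment loss is inferred from bulk RNA, so 0.01 is only a starting point for our own screen. MDCK assays with trypsin largely miss interferon-mediated protection, so the protective dose must still be established in animals.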